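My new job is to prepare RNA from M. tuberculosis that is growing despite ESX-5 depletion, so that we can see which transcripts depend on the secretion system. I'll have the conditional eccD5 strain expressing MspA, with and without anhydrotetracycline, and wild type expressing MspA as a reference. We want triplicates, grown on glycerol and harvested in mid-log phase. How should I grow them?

The design assumes that the bypass keeping these cells alive does nothing else to them. Yet it works by opening a barrier in cells that already have a defect. That combination can turn routine nutrients into stresses, and a reference with the opening alone won't reveal it.

If I reached for 7H9, I'd be supplying about 4 µM copper and 3.5 µM zinc. Either inhibits this strain, probably because MspA admits metal that cells with imperfect ESX-5 can't handle. Wild type with MspA grows normally, so I could end up listing responses to metal stress and stalled growth as ESX-5 regulation. The unrepressed culture wouldn't be a clean baseline either, since it lags too.

Dropping copper alone would leave the zinc, so both must go. I'll assemble the base from individual ingredients with 0.5% glycerol and 0.01% tyloxapol, adding no copper, zinc, iron, albumin or Tween. Growth will be slower and thinner. If a pilot yields too little RNA, I'll give every culture 40 mg/L ferric ammonium citrate, because iron is tolerated.

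In that pilot I'll also check that the unrepressed porin strain keeps pace with an empty-vector version under matched antibiotics. Then I'll grow all the RNA samples, reference included, in that one medium, and blot at harvest to confirm that EccD5 is still depleted.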